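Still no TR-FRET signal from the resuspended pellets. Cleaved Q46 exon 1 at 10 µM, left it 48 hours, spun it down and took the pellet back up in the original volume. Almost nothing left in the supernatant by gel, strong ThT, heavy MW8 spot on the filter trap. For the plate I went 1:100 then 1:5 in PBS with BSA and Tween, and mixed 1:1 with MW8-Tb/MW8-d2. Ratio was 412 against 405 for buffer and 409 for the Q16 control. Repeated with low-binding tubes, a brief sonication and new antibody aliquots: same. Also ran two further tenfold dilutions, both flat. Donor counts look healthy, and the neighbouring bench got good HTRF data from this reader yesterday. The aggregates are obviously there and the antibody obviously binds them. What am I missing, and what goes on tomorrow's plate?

You're most likely overdiluting. You started at 10 nM monomer equivalent in the well, and MW8/MW8 TR-FRET needs roughly 40 nM or more, depending on setup, probably because few epitopes are accessible and unbound label isn't washed away. Alternatively, the labelled pair doesn't work, which the filter trap doesn't test.

1. Run sonicated pellet from neat to 1:300 in threefold steps, with matched Q16, mixing 1:1 with antibodies as before. Expect to work near 1:10 (500 nM final), provided signal there falls proportionally on dilution.
2. Repeat with MW8-Tb/4C9-d2 if available. If only that works, switch pairs.
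3. Mix MW8-Tb with anti-mouse-d2, and MW8-d2 with anti-mouse-Tb. Each should give FRET if the labels and your terbium settings work.

Include donor-only wells and any known positive, and read at two hours and overnight. If the fibrils stay flat, dot blot with each conjugate, since labelling can destroy binding, and use the filter trap meanwhile. For low nanomolar samples, use MSD, which reaches picomolar levels.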